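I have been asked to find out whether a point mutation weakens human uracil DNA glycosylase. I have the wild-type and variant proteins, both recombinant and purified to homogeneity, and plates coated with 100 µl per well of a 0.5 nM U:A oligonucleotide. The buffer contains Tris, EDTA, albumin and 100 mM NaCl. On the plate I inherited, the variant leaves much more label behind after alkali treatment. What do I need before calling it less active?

Could something be hiding the substrate? That would worry me with crude nuclear extract, whose other proteins probably cover the scarce immobilized DNA. Apparent activity is then weak and falls above roughly 0.5 µg per well unless competitor DNA is included. But both of my proteins are purified, so those other proteins are absent and I can keep the buffer as it is.

I will dilute both enzymes, convert retained signal against the standard curve, and compare activity per nanogram in the proportional range. A lower value means the variant preparation is less active.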